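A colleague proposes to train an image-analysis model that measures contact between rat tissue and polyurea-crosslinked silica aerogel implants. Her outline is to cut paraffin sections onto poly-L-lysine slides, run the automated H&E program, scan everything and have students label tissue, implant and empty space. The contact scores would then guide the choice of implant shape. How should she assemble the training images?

Review: Change the slides before collecting any images. This aerogel grips poly-L-lysine poorly, as it does silane and Superfrost, and readily detaches early in H&E. The students would label lost implant as empty space, and the model would carry that error into the shape ranking. Mount 5 µm sections on egg albumin-coated glass, which retains the material. Confirm this by staining alternating sections on both coatings together, inspecting before dewaxing and after coverslipping. Never label a bare gap as degraded implant. Recut those blocks, or exclude the affected boundaries as not assessable.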